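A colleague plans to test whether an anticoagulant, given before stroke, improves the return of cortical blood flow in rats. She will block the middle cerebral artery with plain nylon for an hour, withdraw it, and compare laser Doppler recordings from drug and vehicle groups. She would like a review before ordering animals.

These recordings combine spontaneous recovery with whatever the drug adds. In young male C57BL/6 mice, flow returns unaided to roughly 85% of baseline, leaving little to add. Collagen-coated filaments cut that to about a third, while roughly doubling infarcts.

Rats may differ, so first record a few vehicle animals for an hour after withdrawal. If flow nears baseline, pilot bare against coated filaments, starting from the mouse recipe: heat-blunt, dip repeatedly in 1 mg/ml collagen, and air-dry, leaving about 5 µg. Adopt coating if the deficit is reproducible and survival acceptable.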